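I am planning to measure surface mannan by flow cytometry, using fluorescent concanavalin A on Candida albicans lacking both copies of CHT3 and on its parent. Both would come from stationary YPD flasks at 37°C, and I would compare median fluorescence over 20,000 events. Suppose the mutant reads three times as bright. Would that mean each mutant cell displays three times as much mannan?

Normally I would read each event as a cell, but the cytometer sums everything in a particle. This mutant clusters in YPD broth, and at 37°C it stays clustered into stationary phase. A tripled signal could simply be several ordinary cells passing together.

I need to score cell bodies per particle in a few hundred particles of each strain. If the mutant's mean is higher, my first attempt will be growth on Winge agar, where it has no evident separation defect at 30°C. The plates contain 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). Both strains get 24 hours at 30°C and a 14-hour restreak on fresh plates, before I collect, wash and resuspend them in PBS. They will go straight to staining, with no subculture.

I will confirm separation by blind scoring, including identically washed 30°C YPD broth cultures as my clustering control. If extra clusters remain, I can multiply event counts by mean cells per particle, but the signals still won't be equivalent. I will compare brightness, reported for plate-grown cells, only if mutant and parent match.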